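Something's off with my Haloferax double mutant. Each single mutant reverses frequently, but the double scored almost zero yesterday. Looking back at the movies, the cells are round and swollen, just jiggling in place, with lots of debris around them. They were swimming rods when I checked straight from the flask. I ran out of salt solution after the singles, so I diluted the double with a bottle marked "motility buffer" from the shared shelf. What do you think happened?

Almost certainly the cells suffered osmotic shock. A shared "motility buffer" is probably meant for bacteria such as E. coli and contains very little salt, whereas Haloferax needs molar salt plus magnesium to keep its S-layer intact. That explains the swelling and debris, and the jiggling is Brownian motion. Discard yesterday's score for the double, since it says nothing about reversals.

To confirm it, ask the bottle's owner for the recipe, then dilute the double and wild type into that buffer and into proper salt solution, and watch for ten minutes. Both should round up only in the shared buffer. If the double also deteriorates in fresh salts, check the recipe and try its own cell-free spent medium, with detergent-free slides and tubes, before suspecting a fragile envelope.

For the repeat, start fresh cultures and match the diluent to your growth medium. For H. volcanii, that is usually 18% salt water, containing 144 g NaCl, 21 g magnesium sulfate heptahydrate, 18 g magnesium chloride hexahydrate and 4.2 g KCl per liter, buffered with Tris at pH 7.5. Growth medium also works if you run short.

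Use early exponential cultures, when swimming rods are most common, and run wild type, both singles and the double together with one prewarmed batch. Score reversals only in swimming cells, and report the motile fraction alongside.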